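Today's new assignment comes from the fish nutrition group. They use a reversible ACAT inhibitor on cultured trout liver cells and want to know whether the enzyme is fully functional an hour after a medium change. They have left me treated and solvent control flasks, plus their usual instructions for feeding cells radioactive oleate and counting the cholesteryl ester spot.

I cannot take control-level labeling as proof of recovery. Inhibition lets cholesterol pile up near ACAT, so a partly blocked enzyme pool could match or outrun the controls. I will instead solubilize the cells with CHAPS, transfer lysate into bile salt–phospholipid micelles carrying excess cholesterol, and measure esterification of labeled oleoyl-CoA. With substrate equalized, I can compare activity per milligram against solvent controls washed and harvested alongside. I have no evidence for trout specifically, so I will first check that lysates from unwashed cells retain dose-dependent inhibition.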